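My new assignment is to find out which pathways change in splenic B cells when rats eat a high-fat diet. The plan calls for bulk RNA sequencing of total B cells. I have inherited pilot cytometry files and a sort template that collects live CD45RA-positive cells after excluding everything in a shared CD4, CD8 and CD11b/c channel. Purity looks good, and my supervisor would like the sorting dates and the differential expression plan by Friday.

Any pathway list will describe only the cells that reach the tube, and this template probably discards a large subset. CD4 is present on most marginal zone B cells in the rat, at roughly T-cell intensity on nearly half. The dump could take half or more of them while letting follicular cells through. The survivors would be skewed toward CD4-low cells. I could miss a marginal zone response or mistake a shift in composition for gene regulation, and the purity would still look excellent.

So I will fix the sort before booking it. The dump becomes CD3 plus CD11b/c, with no CD4, and I will still collect on CD45RA. First I will try each dump antibody separately on whole splenocytes, using HIS57 to distinguish the B-cell subsets, and reject any that stains either one.

The size of the loss is only an inference from staining. On a practice sort, I will therefore divide cells recovered by cells loaded for each subset. Once marginal zone and follicular recoveries are comparable, we can make libraries.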